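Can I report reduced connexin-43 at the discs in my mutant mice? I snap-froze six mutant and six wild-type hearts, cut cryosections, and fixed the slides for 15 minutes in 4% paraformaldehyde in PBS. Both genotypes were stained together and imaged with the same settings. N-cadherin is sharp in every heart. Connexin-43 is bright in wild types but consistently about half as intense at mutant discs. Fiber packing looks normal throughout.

A pattern like this usually arises when discs remain in place but hold less connexin-43, and that is the reasonable reading here.

Fixation can produce misleadingly faint discs when hearts sit overnight in paraformaldehyde, or in a glyoxal recipe containing acetic acid borrowed from brain or cell work. Then even normal hearts stain poorly, with N-cadherin hit especially hard. The remedy for hearts that need overnight fixation is to start from 3% glyoxal in PBS without additives.

Your sections had only 15 minutes in buffered paraformaldehyde, with no acid, so neither cause applies. The sharp N-cadherin and bright wild-type connexin-43 agree with that. You have no reason to repeat the work with another fixative.

Proceed with the normal analysis. Outline discs in the N-cadherin channel while blind to genotype, measure background-subtracted connexin-43 within those outlines, and average the values for each heart. Compare the groups with the mouse as the replicate. Report reduced connexin-43 staining at the discs, and add an immunoblot if you also want to claim that total protein has fallen.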